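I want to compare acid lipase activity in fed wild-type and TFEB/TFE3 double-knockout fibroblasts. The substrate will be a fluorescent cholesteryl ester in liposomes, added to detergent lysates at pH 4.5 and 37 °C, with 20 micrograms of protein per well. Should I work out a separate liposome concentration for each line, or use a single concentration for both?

Pairing these knockouts with liposomes gives me pause, because removing a regulator can cripple more than the activity being tested, which then takes all the blame. In the protein TKS5, a double mutation aimed at lipid binding also severs a protein partnership, making lipids seem indispensable for its positioning. Your knockouts can similarly lose some uptake, probably pinocytosis, and so seem unable to process cargo that they never received. That varies between labs, and needs checking when you work with living cells.

But it requires a cell that has to bring the substrate inside. Your detergent has already opened the cells, so both extracts meet the liposomes directly.

Use a single concentration. Include the usual blank without lysate, take rates from the linear part of the reaction, and compare them per milligram of protein.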